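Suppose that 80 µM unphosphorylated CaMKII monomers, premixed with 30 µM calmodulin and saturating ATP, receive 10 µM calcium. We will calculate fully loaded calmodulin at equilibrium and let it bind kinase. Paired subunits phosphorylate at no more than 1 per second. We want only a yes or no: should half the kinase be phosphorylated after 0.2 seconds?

Solution. Nucleotide supply is no concern, because ATP is saturating. More striking is the use of a settled binding distribution for a fleeting reaction. Where ligand is scarce and sites fill at unequal speeds, this can exaggerate complete occupancy.

For CaMKII, the shortcut can exceed lobe-resolved kinetics by 100-fold or more, probably because both calmodulin lobes are seldom full at once. This swamps the severalfold underestimate from allowing only full calmodulin to bind. Such inflation may well occur here, but it matters only if it can carry the prediction across our threshold.

The catalytic rate rules that out. Even with every subunit activated and paired from the start, the phosphorylated fraction could reach only 1 − exp(−0.2), or about 18%. Slower or incomplete loading can only reduce it. Run the equilibrium calculation as planned, and expect the answer to be no.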